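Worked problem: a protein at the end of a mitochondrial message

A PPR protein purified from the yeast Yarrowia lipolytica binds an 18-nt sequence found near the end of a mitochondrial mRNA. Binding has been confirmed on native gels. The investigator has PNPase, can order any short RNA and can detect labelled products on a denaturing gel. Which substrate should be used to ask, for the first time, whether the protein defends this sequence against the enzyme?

The customary substrate has spare downstream sequence so that stalling yields a smaller band. Its weakness is that PNPase, once moving, may evict the protein, and roughly eight spare nucleotides can be enough.

Choose instead the complete site followed by zero or one nucleotide and a 3′ hydroxyl. Measure how much stays full length relative to a protein-only reaction, using BSA and nonbinding RNA as negative controls. Determine boundaries afterwards with Dis3 and a separate, tailed RNA.

This rule derives from one protein, and other laboratories' experience is uneven. Verify it by including a tailed RNA in the PNPase digest.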